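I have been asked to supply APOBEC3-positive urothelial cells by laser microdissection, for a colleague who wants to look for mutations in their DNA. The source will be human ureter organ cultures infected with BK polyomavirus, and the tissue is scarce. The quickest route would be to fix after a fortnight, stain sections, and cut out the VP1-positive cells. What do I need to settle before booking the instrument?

A rushed collection would give my colleague a tube labelled "APOBEC3-positive" that held hardly any such cells. At day 14 I would have plenty of VP1 to aim at and next to no APOBEC3. By day 21 APOBEC3 is widespread around infected cells being shed, but mostly in neighbours without viral protein. Cutting by VP1 would leave most of what I want on the slide.

It is tempting to picture interferon leaking from damaged cells, though for all I can tell some neighbours have an infection too slight to stain. I would cut the same cells on the same day in either case. I will just label them "antigen-negative" and avoid "uninfected".

I should first use one donor to compare infected and mock pieces at days 14 and 21, with a positive staining control. If the signal around shedding sites beats both the earlier harvest and mock, the date holds. Antigen without shedding or APOBEC3 would send me later.

I will book for day 21 material, co-label APOBEC3 and VP1, and collect stained neighbours and stained infected cells into separate tubes.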